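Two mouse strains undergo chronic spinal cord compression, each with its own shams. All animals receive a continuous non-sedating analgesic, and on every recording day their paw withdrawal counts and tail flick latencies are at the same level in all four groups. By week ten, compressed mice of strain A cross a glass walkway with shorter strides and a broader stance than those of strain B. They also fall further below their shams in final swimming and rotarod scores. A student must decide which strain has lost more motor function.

Question 1. How do short strides and a broad stance come about after cord compression?

Answer. Damage to motor pathways reduces propulsion and stability, so a mouse takes smaller steps and spreads its feet. A mouse protecting painful paws can leave much the same prints. This becomes a problem when one group is more sensitive than the other, because that group may walk worse despite having greater motor capacity. The ranking must then come from swimming, which puts little load on the paws, and from a rotarod test held back until the endpoint.

Question 2. Is there reason to set aside the walkway ranking for these strains?

Answer. There is not. The recordings were made under analgesia, and mechanical and thermal responses matched sham levels in both strains on the same days. Those measurements matter, because giving a drug does not by itself show that it worked. There is no sensitivity difference to explain the gait difference, and swimming and rotarod point in the same direction as the footprints. The student can read gait as a motor measure and needs no additional experiment.

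Question 3. How should the student complete the comparison?

Answer. First, code the files to hide group identity, and retain steady crossings without stops or turns. Second, measure stride length between successive placements of the same paw, and stance width between the left and right paws. Third, average within each mouse, so that the animal is the unit of analysis. Fourth, express each result as 100 × the mouse's value ÷ the mean of its own strain's shams, since strains can differ in size and natural gait. Fifth, test the strain by surgery interaction on the unscaled mouse averages and report its confidence interval. If compression changed gait more in strain A, conclude that strain A has the greater motor deficit.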